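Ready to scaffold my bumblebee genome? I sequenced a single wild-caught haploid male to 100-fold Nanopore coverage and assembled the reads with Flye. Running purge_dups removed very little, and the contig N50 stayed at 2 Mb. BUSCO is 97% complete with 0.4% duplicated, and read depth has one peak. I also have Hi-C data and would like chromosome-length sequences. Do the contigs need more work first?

Contigs end wherever the assembler cannot choose a path, usually at repeats or where two divergent haplotypes separate. In a very heterozygous diploid, the latter breaks justify discarding reads assigned to flagged haplotigs and reassembling over several rounds, because purging alone repairs nothing.

Your male is haploid, so he has no second haplotype to remove. His single depth peak and low duplication agree with that, and filtering could only cost you real sequence. Check that the few purged contigs were not true repeat copies, then polish and scaffold with your Hi-C data as usual.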